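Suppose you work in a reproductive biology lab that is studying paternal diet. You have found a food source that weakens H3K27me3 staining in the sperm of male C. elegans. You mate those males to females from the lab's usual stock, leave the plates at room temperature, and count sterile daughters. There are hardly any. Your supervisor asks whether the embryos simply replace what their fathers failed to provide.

Before answering, ask whether your cross could detect even complete loss of the mark. That loss reportedly causes sterility only with mes-3/+; fem-2(ts) mothers, and there a good zygotic gene fails to save most daughters. So suspect your females and temperature first. Feminize those sensitized mothers at 24 °C, then mate and raise broods at 15 °C. Test fathers from both diets, with mes-3 homozygous fathers as the positive control. Include your usual females too, because the background claim rests on little evidence. Whether partial, dietary loss matters remains open, and your answer holds only for the mothers and temperatures tested.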